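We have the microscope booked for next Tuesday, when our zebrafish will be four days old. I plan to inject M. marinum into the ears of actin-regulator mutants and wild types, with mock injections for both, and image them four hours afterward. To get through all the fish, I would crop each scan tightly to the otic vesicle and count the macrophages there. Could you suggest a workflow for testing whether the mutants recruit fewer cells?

Widen the scans and count macrophages around the vesicle as well as within it. At four days, recruited cells often stay outside, so cropping could conceal a defect. This pattern is known only qualitatively, so confirm it in a wild-type pilot.

In that pilot, find how far from the wall infected and mock cell densities converge, and use that band width throughout. Add the band and interior counts, then compare infected-minus-mock means between genotypes. If you need tight scans, move the injections and imaging to Monday, when the fish are three days old.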